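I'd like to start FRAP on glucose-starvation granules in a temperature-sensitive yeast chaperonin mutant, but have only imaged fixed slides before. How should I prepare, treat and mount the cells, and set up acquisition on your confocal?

Grow GFP-tagged mutant and wild type in synthetic medium at 25°C to OD600 0.5. Settle cells on concanavalin A coated glass-bottom dishes for ten minutes, then shift into prewarmed 37°C medium for ten minutes, since an hour can itself suppress granules. Wash three times with warm glucose-free medium, starve for ten minutes and image promptly, as granules can start resolving by 30. Include fed and 25°C controls, and check that shifted wild type still forms granules normally. If your allele inactivates slowly, try an hour at 33°C.

I don't know the confocal model, but start with a 63x oil objective preheated for an hour, minimal 488 nm power and a pinhole of 1.5 Airy units. Take five prebleach frames, bleach one granule by about 70%, then image every second for two minutes, extending if recovery is slow.

Aim for 15 cells per condition per experiment, using several staggered dishes. Subtract background and normalise to whole-cell fluorescence, since bleaching removes much of a yeast cell's pool.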